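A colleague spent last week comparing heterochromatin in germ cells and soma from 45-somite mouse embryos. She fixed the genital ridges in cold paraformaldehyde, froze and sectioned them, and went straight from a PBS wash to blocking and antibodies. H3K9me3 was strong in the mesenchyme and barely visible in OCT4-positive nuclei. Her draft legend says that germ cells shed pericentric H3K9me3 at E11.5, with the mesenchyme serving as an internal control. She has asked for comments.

Repeat the staining with a 30-minute post-fixation at 37 °C between the wash and the block, reasonably in 4% paraformaldehyde. At this stage, routine processing can hide H3K9me3 in germ cells alone, so the mesenchyme cannot vouch for their negative result. Further fixation preserves the signal, and antigen retrieval should not replace it. Since the section evidence is slim, also stain drying-down nuclear spreads from fresh ridges. The legend should claim loss only if both preparations show it. More likely, she will find the mark present but somewhat weaker.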